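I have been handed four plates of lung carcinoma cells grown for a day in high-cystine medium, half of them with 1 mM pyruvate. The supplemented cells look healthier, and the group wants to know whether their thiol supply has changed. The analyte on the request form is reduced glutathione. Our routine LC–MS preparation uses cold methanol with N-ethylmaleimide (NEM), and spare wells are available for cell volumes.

I will use the routine NEM extraction and compare the glutathione–NEM peaks. The pyruvate gave me pause, because it would matter if I were measuring free cysteine. Cysteine's neighbouring amine and thiol let it form a reversible ring adduct with pyruvate. NEM drains that adduct during extraction, so bound cysteine gets counted as free. For that question I would leave NEM out and follow the stable conjugates of cysteine with triose phosphates.

This request is for glutathione, though. Its cysteine nitrogen is tied up in a peptide bond, so it does not form that adduct with pyruvate. The real risk to my measurement is oxidation during handling, which prompt capping prevents.

I will wash twice with ice-cold saline, scrape into 80% methanol containing 0.5 mM NEM and 2 mM ammonium formate at pH 7, and clear the extracts in a cold centrifuge. Then I will normalise to cell volume and a labelled glutathione–NEM standard, and report the supplemented cells relative to their controls.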